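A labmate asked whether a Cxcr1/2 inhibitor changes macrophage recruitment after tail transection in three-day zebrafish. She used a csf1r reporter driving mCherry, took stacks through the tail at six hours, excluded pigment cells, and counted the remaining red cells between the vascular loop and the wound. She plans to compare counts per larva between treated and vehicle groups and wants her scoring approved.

The red label here is driven by csf1r, which settles the scoring question. Red counts overstate macrophages when the line is mpeg1:mCherry (gl23), because that transgene also marks some neutrophils. In that case, one adds mpx:GFP and counts evenly double-labeled cells as neutrophils. The csf1r reporter does not show that overlap, and she has already removed the pigment cells it does label. Her scoring is sound. She should treat the red cells as macrophages and compare the groups as planned, with each larva as one observation.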